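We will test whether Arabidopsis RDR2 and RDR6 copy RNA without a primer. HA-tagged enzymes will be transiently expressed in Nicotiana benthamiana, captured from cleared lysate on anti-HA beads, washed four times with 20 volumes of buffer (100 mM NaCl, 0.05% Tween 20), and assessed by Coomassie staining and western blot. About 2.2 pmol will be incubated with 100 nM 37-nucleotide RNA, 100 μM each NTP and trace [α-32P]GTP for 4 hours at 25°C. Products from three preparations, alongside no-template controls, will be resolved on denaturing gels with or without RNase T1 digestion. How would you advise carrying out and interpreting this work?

The obvious reading is that labelled RNA appearing only when template is supplied, in all three preparations, was made by the tagged enzyme. If it is about 37 nucleotides or shorter and protected from RNase T1 by pairing with its template, it indicates copying without a primer.

Leaves contain their own RNA-dependent polymerases, and the no-template control would not expose one carried over on the beads. However, these are scarce, untagged proteins, whereas the tagged enzyme is overexpressed, affinity captured and present at roughly 0.3 μg per reaction. Four 20-volume washes leave negligible soluble lysate. A host enzyme would have to bind persistently and rival that much purified protein, which is unlikely to explain a robust signal. Beads from untagged leaves or a catalytic mutant would provide routine confirmation.

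The planned gels then distinguish how the label was incorporated. Run size markers, and digest under conditions that preserve duplex RNA. A template that folds back and primes itself gives a product longer than 37 nucleotides, approaching twice that length, which T1 shortens if the loop contains an accessible G. Terminal addition gives slightly lengthened, largely T1-sensitive RNA. Classify bands using the undigested lanes, since a cut hairpin can resemble a separate copy.

The design is sound. Credit robust, template-dependent synthesis to RDR2 or RDR6, and conclude primer-independent initiation where the product is T1-resistant and already template length or shorter before digestion.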